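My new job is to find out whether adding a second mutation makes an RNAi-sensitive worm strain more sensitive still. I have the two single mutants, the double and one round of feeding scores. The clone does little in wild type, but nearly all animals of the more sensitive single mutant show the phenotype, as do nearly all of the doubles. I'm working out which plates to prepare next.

I need a weaker dose, but perhaps only slightly weaker. A nearly full response can sit just over a threshold, and my usual twofold steps could miss the entire decline. I'll combine equally dense RNAi and vector cultures at 100%, 85%, 75%, 67% and 50% RNAi. The strongest mix affecting about 5–20% of the sensitive single will do, since I only want to detect a rise. Then I'll compare all three strains on one batch. Little evidence fixes this window, so if my pilot stays high at 50%, I'll go lower.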